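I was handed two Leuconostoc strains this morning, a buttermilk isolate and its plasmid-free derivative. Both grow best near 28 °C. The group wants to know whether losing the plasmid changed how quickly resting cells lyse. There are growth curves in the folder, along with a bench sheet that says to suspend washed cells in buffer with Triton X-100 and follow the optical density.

What could that sheet miss? If the plasmid affects lysis through the membrane, Triton could make the strains look alike by permeabilizing both. Simply omitting it might leave me with two nearly flat curves. I need a warm arm without detergent, and I should treat it as a main comparison.

Lactococci would get 30 and 37 °C. Here I'll try 28 and 35 °C on separate plates, each with and without 0.05% Triton. That choice is a guess, because the approach rests on one Lactococcus family, so I'll check that warming really increases lysis.

I'll harvest three independent cultures of each near OD600 0.6, wash them in 50 mM potassium phosphate at pH 7.0, adjust to 0.7 and divide each four ways. Blank-corrected readings every 15 minutes will give percentage lysis as 100 × (1 − ODt/OD0). Flat curves will mean running longer.

Within each condition, I want a gap that exceeds culture scatter and returns on another day. If it appears only without Triton, I'll suspect the membrane. If it survives Triton, the wall or its hydrolases become likelier.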